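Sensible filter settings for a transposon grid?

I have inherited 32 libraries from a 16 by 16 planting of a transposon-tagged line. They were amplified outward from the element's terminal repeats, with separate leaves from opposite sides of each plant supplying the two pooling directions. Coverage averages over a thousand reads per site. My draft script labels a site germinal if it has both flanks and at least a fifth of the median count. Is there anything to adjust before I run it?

Best answer: Remove both conditions. Read count mostly reflects how well a particular junction amplifies and aligns. A junction copied at 0.89 times another's efficiency yields about 1% as much after 40 cycles, so your coverage cannot guarantee two flanks. What you can rely on is that an insertion behaves much the same in its row and its column.

Put both orientations on one coordinate, shifting reverse-read starts eight bases left if the duplication is nine bases, and add their counts. Scale each count by the mean library total over that library's total. Choose a low cutoff from the stray counts in unrelated pools. Then accept any site clearing it in exactly one row and one column, even if the two counts differ tenfold. Your opposite-side sampling makes this meaningful, because somatic events should appear on one axis only. Sites found everywhere are ancestral, while those in several rows and columns need genotyping to find their carriers.

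End bias varies by protocol, so measure it among your accepted sites. Include some weak and one-flank calls in progeny tests.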